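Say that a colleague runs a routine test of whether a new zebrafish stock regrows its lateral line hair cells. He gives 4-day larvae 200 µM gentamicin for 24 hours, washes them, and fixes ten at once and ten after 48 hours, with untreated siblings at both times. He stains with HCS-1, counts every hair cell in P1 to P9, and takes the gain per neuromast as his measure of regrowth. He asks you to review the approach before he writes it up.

The known difficulty with a day-long gentamicin exposure arises when regeneration is judged by EdU given only after washout. That schedule can miss the increase in labeled hair cells even as the neuromasts recover. His measure, however, is the total number of hair cells. HCS-1 stains them regardless of when, or whether, their precursors divided, and none of his conclusions depends on a labeling window.

The design is sound as it stands. The larvae fixed at washout show how many hair cells the drug left behind, those fixed two days later show how many are present after recovery, and the untreated siblings show the normal complement at each age.

He should average the counts across P1 to P9 for each larva, so that the animal is the unit of analysis. From each recovered larva's average, he then subtracts its group's mean at washout. He can write up that gain as the stock's hair cell regrowth, with the untreated values alongside, just as he intended.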